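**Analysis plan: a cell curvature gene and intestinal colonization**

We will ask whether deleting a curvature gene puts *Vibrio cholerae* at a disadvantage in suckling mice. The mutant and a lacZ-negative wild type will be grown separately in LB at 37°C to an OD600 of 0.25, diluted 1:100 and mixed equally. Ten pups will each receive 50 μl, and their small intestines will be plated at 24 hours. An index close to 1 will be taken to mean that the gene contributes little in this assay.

An index near 1 can mislead when the inoculum comes from overnight cultures, because stationary-phase dosing can conceal a large defect of a *V. cholerae* shape mutant in infant mice. Here both strains are harvested at an OD600 of 0.25, during exponential growth. They enter the host without stationary-phase protection, so the planned single group supports the usual reading.

The analysis will proceed as follows.

1. We will plate dilutions of the dosing mixture on X-gal agar and divide blue mutant colonies by white wild-type colonies to obtain the input ratio.
2. For each pup, we will count both colors on plates of homogenized small intestine with well-separated colonies. Counts will be corrected for dilution and plated volume to give colony-forming units per organ.
3. We will divide each pup's mutant count by its wild-type count, then divide that output ratio by the input ratio. This gives one competitive index per animal.
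4. We will take the base-10 logarithm of each index and calculate the mean and its 95% confidence interval. Transforming these back will give the geometric mean index and its interval.
5. We will plot all ten indices on a logarithmic axis, marking the geometric mean and a reference line at 1. The legend will state the culture conditions, dose and sampling time.

An interval lying wholly below 1 will be reported as a colonization defect, with the reciprocal of the geometric mean as its fold size. If the geometric mean is near 1 with a narrow interval, we will conclude that the curvature gene contributes little to colonization at 24 hours and close the experiment with these ten animals.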